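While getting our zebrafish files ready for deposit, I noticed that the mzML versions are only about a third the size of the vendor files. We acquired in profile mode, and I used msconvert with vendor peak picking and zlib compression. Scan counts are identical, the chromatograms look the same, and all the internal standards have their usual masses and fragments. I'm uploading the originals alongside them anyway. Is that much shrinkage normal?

Yes, that's normal. Peak picking replaces the many points across each profile peak with a single centroid, and zlib losslessly compresses what remains, so a third of the original size is unremarkable. Matching scan counts, chromatograms and internal standards are the right checks.

Go ahead and deposit both sets, noting the ProteoWizard version and conversion settings, and that the mzML files are centroided while the originals are profile.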